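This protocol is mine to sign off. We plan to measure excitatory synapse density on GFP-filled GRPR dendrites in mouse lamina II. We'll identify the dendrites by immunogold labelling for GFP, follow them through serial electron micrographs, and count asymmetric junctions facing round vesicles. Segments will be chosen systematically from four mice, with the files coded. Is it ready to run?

An antibody and a synapse count on a single cell class make me pause, because staining can reveal synapses well on some neurons and badly on others. With Homer, these very cells get undercounted, as many of their synapses hardly stain. For a confocal count I'd want Cre-dependent PSD95-tagRFP.

But that error needs a synapse's inclusion to depend on a molecular marker. Our antibody only tells me whose dendrite I'm following. I'll recognise each junction by its vesicles, cleft and postsynaptic thickening, so Homer staining never enters the decision.

I'll approve it as written, counting each junction once across the series and dividing by reconstructed length.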